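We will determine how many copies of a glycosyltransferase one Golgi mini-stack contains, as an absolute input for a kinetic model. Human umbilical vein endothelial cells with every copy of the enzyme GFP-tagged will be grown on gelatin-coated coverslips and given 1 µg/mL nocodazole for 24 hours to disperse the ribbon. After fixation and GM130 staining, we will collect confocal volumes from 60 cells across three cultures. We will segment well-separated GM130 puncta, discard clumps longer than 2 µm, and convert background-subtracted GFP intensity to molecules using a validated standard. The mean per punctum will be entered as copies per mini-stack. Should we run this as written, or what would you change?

What we will measure is GFP fluorescence per GM130 punctum, and what the model needs is molecules per mini-stack. The step from light to molecules looks sound. Every copy is tagged, the standard is validated, and sixty cells across three cultures should give a reasonably precise mean. Enzyme residing in the ER contributes mostly diffuse signal, which our background subtraction addresses.

We might worry that GM130 marks the cis face while the enzyme sits farther along the stack. That offset is comparable to confocal blur, so ordinary whole-punctum integration should capture most of the signal. The long nocodazole exposure could alter enzyme abundance, but we have chosen the dispersed stack as our object, and the number will describe that condition.

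The harder step is assuming that one punctum is one stack. A mini-stack is roughly half a micrometer to a micrometer across, while our resolution is about 250 nanometers laterally and considerably worse axially. Two or three adjoining stacks could therefore appear as one well-separated object under 2 µm. Nor will they be scattered at random, since they re-form at ER exit sites, where several can sit together. Our filter removes large clumps without establishing that the survivors are single.

This matters because the error only goes upward and enters the model directly. If half our puncta were pairs, we would overestimate copies by 50%, and all three cultures could agree beautifully. We cannot safely fix that by choosing dim puncta, because single stacks also vary in size and enzyme content. We need a structural count independent of GFP brightness.

We should add one step: image a subset of the same accepted puncta from each culture by 3D super-resolution, using a cisternal rim marker such as giantin to count their stacks. We then enter total molecules divided by total stacks for that subset. Unresolved multiples are a substantial risk, though results differ between labs and we cannot yet say how common such multiples are.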